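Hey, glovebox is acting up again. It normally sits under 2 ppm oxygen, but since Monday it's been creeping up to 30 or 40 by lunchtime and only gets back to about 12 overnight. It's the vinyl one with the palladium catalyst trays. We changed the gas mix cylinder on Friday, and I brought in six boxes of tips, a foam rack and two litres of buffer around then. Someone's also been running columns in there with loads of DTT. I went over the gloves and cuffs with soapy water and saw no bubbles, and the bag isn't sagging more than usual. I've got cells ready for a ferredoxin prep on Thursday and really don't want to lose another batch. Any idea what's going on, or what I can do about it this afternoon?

My bet is a struggling catalyst, possibly poisoned by DTT, with the foam, tips and buffer adding oxygen.

Check hydrogen first, though, since it's quickest. Friday's cylinder should say about 5% and the chamber should read 2 to 3%. If it's low, purge with the correct mix.

This afternoon, remove the foam, spare tips and DTT waste, and sparge the buffer. Swap in fresh catalyst and dry desiccant, and check the fans. Baking trays at the manufacturer's temperature fixes dampness, but sulfur poisoning usually means replacement.

Oxygen should fall within an hour or two. If it jumps after transfers, check the airlock seals and cycle.

Unless it holds below 2 ppm through Wednesday, keep the cells at −80 °C or borrow a box. In future, give plastics 48 hours inside before use.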